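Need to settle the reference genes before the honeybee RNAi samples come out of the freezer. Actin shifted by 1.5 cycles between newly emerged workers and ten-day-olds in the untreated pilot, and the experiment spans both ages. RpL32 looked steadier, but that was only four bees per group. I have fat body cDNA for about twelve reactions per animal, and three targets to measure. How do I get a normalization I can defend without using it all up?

I'd normalize to the geometric mean of RpL32 and one other validated reference, and drop actin. Three targets and two references in duplicate take ten reactions, leaving two for repeats. A 1.5 cycle shift is nearly threefold, and four bees per group is too few to trust RpL32 alone.

1. See whether you can dilute the cDNA. If your weakest target comes up before about cycle 27, a fourfold dilution costs only two cycles and largely solves the shortage. Using 10 µl reactions also helps.
2. Screen candidates on spare or pilot bees, ideally six to eight per age. Try RpL32, RpS18, GAPDH and EF1α with equal RNA input. Favor a non-ribosomal partner, because co-regulated genes can look misleadingly stable together.
3. Include target dsRNA and control dsRNA animals at both ages, since the untreated pilot can't reveal treatment effects. If there are no spares, use the two leftover reactions from a balanced subset.
4. Check efficiencies on a dilution series of pooled cDNA, aiming for 90 to 110% and a single melt peak.
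5. Rank the candidates with NormFinder, which takes groups into account, and inspect the raw Cq values. I'd want group means within about half a cycle. Fix the pair before looking at target results.

In the main run, spread ages and treatments across plates and include a pooled calibrator on each. Do the statistics on ΔCq values, and report the reference Cq values by group.

If nothing holds steady across ages, which is plausible given how much the fat body changes, compare each knockdown with its age-matched dsRNA control. That only requires stability across treatments within each age, and still lets you compare knockdown efficiency between ages. Claims about baseline age differences would then need separate support, such as copies per nanogram of input RNA.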